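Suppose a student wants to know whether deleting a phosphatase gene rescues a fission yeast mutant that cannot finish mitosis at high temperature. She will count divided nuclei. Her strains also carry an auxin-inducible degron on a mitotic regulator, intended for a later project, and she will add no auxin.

**Would a healthy tagged parent clear the tag?** No. In budding yeast, an uninduced degron lowers Ndt80 about tenfold, barely disturbing normal meiosis yet rescuing about half of spo13Δ cells. How often other proteins respond similarly is unknown.

**What should she compare?** She should score both mutants with and without the tag, and measure the regulator at matched stages using an antibody against the protein itself.

**What gets the credit?** If tagging rescues the single mutant, credit the tag. If the untagged double recovers, credit the deletion. If only the tagged double recovers, report a joint effect.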